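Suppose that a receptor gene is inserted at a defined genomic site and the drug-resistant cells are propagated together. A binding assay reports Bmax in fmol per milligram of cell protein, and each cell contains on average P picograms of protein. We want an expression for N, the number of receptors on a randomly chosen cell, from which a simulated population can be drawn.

Most people would centre a narrow curve on M = 0.602 × Bmax × P. Yet the assay sums over cells, so it establishes only E[N] = M. Selection requires only resistance, and for some receptors a shared locus still yields undetectable to very high expression.

Let a fraction f therefore carry approximately nothing, and let the remainder have mean m and coefficient of variation c. Then M = (1 − f)m, giving m = M/(1 − f).

The second moment is E[N²] = (1 − f)m²(1 + c²). Dividing by M² and subtracting one gives an overall CV² of (c² + f)/(1 − f).

For lognormal expressers, matching moments gives σ² = ln(1 + c²) and μ = ln(m) − σ²/2. Draw zero with probability f, and otherwise draw from this lognormal.

Every choice of f and c reproduces Bmax, and no typical values are established. Estimate both from single-cell staining against parental cells. Until then, test f = 0, 0.25 and 0.5 with c between 0.35 and 1.5. Any conclusion that changes across these cases requires the measurement.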